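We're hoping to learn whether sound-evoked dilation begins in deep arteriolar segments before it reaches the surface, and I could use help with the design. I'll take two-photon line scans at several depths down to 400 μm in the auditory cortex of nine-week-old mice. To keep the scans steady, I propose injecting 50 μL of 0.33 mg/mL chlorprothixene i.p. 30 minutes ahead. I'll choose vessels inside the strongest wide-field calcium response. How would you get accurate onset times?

Your onset estimates will depend most on having a clear dilation to time, and your sedative puts that at risk. Chlorprothixene at this dose can severely shrink sound-evoked dilation with hardly any change in wide-field calcium. A small response emerges from noise later, and deep scans are usually noisier, so you could get a false depth gradient or miss a real one.

How much you would lose is hard to predict, since the evidence goes no further than example recordings and the picture changes from one lab to another. I would work in this order.

1. Train a few mice to accept head fixation, and map arterioles that you can follow from the surface downwards.
2. Scan the same segments awake, under chlorprothixene and under 1% isoflurane, on separate days. Measure resting diameter and evoked dilation at every depth.
3. If you sometimes follow the sedative with isoflurane, give that pairing its own session, as its effect on dilation has yet to be pinned down. If it blunts the response, try leaving out the sedative first.
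4. Keep chlorprothixene as an option if it preserves dilation and its timing. If it alone blunts the response, use about 1% isoflurane for animals that cannot be awake. Verify dilation at your working concentration, because more than about 1.5% tends to dampen it. If both drugs blunt it, stay awake or try out another regimen.
5. In the main experiment, shuffle the order of depths and average repeated trials. Fit a line between 20% and 80% of the rise, and take its intersection with baseline as onset. Compare depths within each arteriole.

Isoflurane gives larger dilations, which are tempting to time, but they start later than in awake mice and neuronal responses change as well. You couldn't present those latencies as normal. Because normal timing is your question, plan the main experiment in awake mice and exclude trials with running.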